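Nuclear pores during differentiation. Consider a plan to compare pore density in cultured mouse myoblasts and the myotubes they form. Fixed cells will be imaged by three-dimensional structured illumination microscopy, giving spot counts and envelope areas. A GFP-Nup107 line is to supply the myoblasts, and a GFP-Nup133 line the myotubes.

Both stages should come from one line. In fixed fission yeast, this technique gives reproducibly different counts for differently tagged nucleoporin strains. The effect is not established in mouse cells, but here it would be indistinguishable from differentiation.

Include myoblasts with the same tag in each experiment, selecting G1 nuclei and keeping detection settings constant. Calculate pores per unit area and divide by the mean for those myoblasts. Then examine total nuclear fluorescence per area in unreconstructed images. Where only the count declines, withhold the conclusion that pores were lost.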